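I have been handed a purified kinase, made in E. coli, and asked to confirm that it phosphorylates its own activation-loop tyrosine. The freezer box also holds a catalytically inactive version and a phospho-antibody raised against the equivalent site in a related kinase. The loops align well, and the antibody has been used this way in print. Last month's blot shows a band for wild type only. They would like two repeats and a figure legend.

What would repeats tell me? The inactive protein lacks autophosphorylation everywhere, so an antibody binding some other phosphotyrosine would give this pattern every time. Alignment and prior use don't settle it either. The phospho-HIPK2 (Tyr361) antibody has been used for DYRK1A Tyr321, yet it still recognizes bacterial DYRK1A-Y321F.

So I need a third construct, with the target tyrosine changed to phenylalanine. I'll express all three together and probe with our antibody, a general phosphotyrosine antibody and an antibody to the tag. Wherever the tag signal is well above background, I'll divide phospho-signal by it, taking the inactive lane as my baseline.

If the new mutant keeps the band, our antibody isn't site-specific. If it loses the band but keeps other phosphotyrosines, I can name the residue. If it loses both, I may simply have killed the enzyme, and I'll need tandem mass spectrometry.

For now, assuming equal loading, my legend can name the antibody and report tyrosine autophosphorylation, adding that the blot leaves the residue unidentified.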